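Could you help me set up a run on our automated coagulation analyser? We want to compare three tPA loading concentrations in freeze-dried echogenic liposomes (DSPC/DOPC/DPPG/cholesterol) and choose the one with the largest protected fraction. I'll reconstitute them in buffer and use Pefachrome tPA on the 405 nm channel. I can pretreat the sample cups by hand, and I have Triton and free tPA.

Ordinarily you would subtract intact from lysed activity, but that misses shielded tPA that already cleaves Pefachrome.

For each loading and free tPA, prepare cups containing buffer (A), excess PAI-1 (B), Triton (C), and PAI-1 added after Triton (D). Once free and lysed enzyme are well inhibited, treat B's surviving activity as shielded.

The effect of lysis isn't consistent between laboratories, so examine yours by dividing C by free tPA's C/A. If this clearly exceeds A, first try 100 × [1 − (A − B)/corrected C], which remains unvalidated. Otherwise, rank your loadings by 100 × B/A.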